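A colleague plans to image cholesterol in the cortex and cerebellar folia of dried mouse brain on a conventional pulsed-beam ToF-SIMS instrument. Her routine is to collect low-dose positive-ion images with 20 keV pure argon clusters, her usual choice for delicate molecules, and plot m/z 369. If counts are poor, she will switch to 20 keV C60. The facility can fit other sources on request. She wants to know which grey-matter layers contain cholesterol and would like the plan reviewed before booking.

How little a beam fragments cholesterol does not tell you how well it detects cholesterol in tissue. In low-dose positive-ion images of dried mouse brain, 70 keV Ar/CO2 clusters yield less m/z 369 than the more destructive 40 keV C60, and they barely show cerebellar grey matter. That ranking holds on the J105 and isn't established for an instrument like hers.

Why would the harsher projectile give more? With far more energy per unit mass, C60 may eject enough extra material to make up for what it breaks. It might instead encourage the water loss that forms m/z 369. Either is possible, and her choice does not depend on which is right.

What matters most is that both of her intended beams can make cholesterol-containing layers look empty. At 20 keV, pure argon gives roughly a hundredth to a two-hundredth of the grey-matter m/z 369 signal that water clusters give. Her fallback varies between laboratories, and at 20 keV it can almost miss grey matter. Water clusters show grey and white matter clearly, even in positive mode.

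I would revise the plan as follows.

1. Request a water-cluster source. Working conditions are 70 keV, about 20,000 molecules per CO2-doped cluster and about 1e12 ions/cm². If the source stops at 20 keV, still choose water over argon.
2. On a spare section, select adjacent areas of cortex that have never been exposed to a beam.
3. Image some with water and the others with argon, matching the dose and staying in positive mode.
4. Compare the difference in m/z 369 yield with the variation among areas. A lead for water well beyond that variation means her routine beam under-detects grey-matter cholesterol.

She should book the water source, open the session with this comparison, and map the layers with water clusters.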